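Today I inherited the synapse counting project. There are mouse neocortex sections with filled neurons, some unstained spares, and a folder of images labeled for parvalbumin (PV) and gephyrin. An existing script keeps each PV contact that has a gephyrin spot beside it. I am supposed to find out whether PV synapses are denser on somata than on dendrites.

I need equal detection in both places, and this script is unlikely to deliver it. Gephyrin fails to show at perhaps a tenth of dendritic PV synapses and two to three times that proportion somatically, so I would shortchange the soma.

I'll stain the spares and count PV boutons with synapsin opposite GABA-A receptor α1 on the cell, regardless of gephyrin. Those fractions are tentative, and α1 could have gaps too. I'll therefore measure my own misses against electron microscopy, once for somata and once for dendrites, before comparing densities.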